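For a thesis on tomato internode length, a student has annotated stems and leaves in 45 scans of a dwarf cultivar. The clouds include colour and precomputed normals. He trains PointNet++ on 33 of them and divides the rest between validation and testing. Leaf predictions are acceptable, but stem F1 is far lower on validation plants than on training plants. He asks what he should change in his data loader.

**1. Will adding scanner-sized noise close the gap?**

It probably will not, because positions remain easy to memorise.

**2. What should the loader do?**

It should add fresh, unclipped Gaussian noise to each training coordinate, preserving colours and normals. He should compare standard deviations of 0, 2, 4, 8 and 12% of plant height, and continue upwards if scores keep improving.

**3. Should he discard settings that make the tomatoes unrecognisable?**

No, those can gain around 15 points of stem F1. Evidence is limited, so he should select on unjittered validation plants and confirm on his test plants.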